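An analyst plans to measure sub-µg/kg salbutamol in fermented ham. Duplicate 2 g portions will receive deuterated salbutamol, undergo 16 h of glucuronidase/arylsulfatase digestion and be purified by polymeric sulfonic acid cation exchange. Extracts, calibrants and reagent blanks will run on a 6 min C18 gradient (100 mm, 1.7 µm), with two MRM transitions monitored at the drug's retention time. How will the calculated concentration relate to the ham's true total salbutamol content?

I'll follow the drug through each step. The long, warm digestion exposes it to residual curing nitrite, which can modify phenols in acid. At a mildly acidic digestion pH I expect little loss, and the deuterated standard, added beforehand, would share it. Its carbon-bound labels should not exchange under these conditions. The standard cannot correct for incomplete deconjugation, but 16 hours with both enzyme activities should release most of the drug, with the ham's salt diluted by buffer. Any salbutamol introduced by the enzyme, the labelled standard or the plasticware would appear in the reagent blanks.

The crude enzyme may also release peptides, adding to the amines and peptides from fermentation, and the sulfonic acid sorbent collects these along with the drug. They can compete for binding sites and suppress ionisation in salbutamol's early part of the gradient. However, the labelled analogue is recovered equally and elutes almost simultaneously, so this mainly costs sensitivity.

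Could one of those compounds pass for salbutamol? Reagent blanks would miss it, and at sub-µg/kg levels a trace would suffice. Yet it would need a precursor near m/z 240, both fragments in the right proportion, and the same retention within a few seconds on an efficient column. Interference in one channel is plausible, especially the unselective water loss to 222, but that would distort the ion ratio. A full match including the fragment at 148 is much less likely.

I therefore expect the calculated concentration to approximate the true total, free plus conjugated, to within roughly 10 to 20% when above the quantification limit. I would quantify on 240 to 148 and accept peaks whose ion ratio and retention relative to the labelled standard match the calibrants.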